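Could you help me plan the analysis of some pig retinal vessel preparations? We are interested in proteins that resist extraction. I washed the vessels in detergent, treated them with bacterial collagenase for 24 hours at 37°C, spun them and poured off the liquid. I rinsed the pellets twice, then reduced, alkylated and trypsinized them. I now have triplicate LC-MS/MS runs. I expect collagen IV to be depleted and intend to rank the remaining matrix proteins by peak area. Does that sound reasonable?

Yes, depletion is a reasonable expectation. It would be misleading if you had analyzed the whole digest. In that case collagen IV stays among the leading signals, probably because its collagenase-resistant NC1 domains supply intense tryptic peptides. You poured off the liquid and rinsed the pellets, however, so any released NC1 domains left along with the helical fragments.

I would proceed as you intended.

1. Run an ordinary tryptic search against the pig database.
2. Sum the peptide peak areas for each protein, and set cellular contaminants aside.
3. Calculate each share as 100 × protein area / total matrix protein area.
4. Rank the proteins, giving both chains and family totals, and check that the three injections agree.

Label the result as the signal profile of the collagenase-resistant residue, since it does not represent the intact membrane. Some collagen IV may remain trapped in the pellet, and your data will show how much signal it contributes. A low rank alone gives you no reason to repeat the preparation.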